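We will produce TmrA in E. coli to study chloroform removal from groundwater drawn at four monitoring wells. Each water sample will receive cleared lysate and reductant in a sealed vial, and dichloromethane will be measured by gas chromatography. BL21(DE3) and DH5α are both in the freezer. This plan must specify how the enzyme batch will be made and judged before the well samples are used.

Production will default to DH5α carrying TmrA in pTrcHisA plus pRSFDuet-BtuCEDFB. Choosing BL21(DE3) out of habit would be expected to sacrifice about four-fifths of the product obtainable from identical plasmids. The B12 uptake helper will be included even though DH5α lacks the polymerase for its T7 promoters, since it approximately doubles both cobalt loading and activity.

A pilot will cover each strain with and without helper. All cultures will receive 1 µM hydroxocobalamin and be induced under nitrogen with 1 mM IPTG, plus cysteine and ammonium ferric citrate, for 12 hours at 15 °C.

The primary outcome will be dichloromethane formed per gram of cells, read early and overnight. Each anoxic, headspace-free 2 mL assay will contain 500 µL lysate, 50 mM Tris-HCl, 2 mM titanium(III) citrate, 2 mM methyl viologen and 1 mM chloroform. Moles of cobalt per mole of purified protein will be a secondary outcome.

If every preparation is inactive, we will troubleshoot oxygen exclusion and the reductant. Otherwise, the most productive combination will supply one batch for all four wells.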